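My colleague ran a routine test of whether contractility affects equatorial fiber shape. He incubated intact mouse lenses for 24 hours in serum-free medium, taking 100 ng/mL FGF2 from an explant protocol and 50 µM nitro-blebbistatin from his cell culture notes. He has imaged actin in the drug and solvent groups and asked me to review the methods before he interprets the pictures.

I recommend repeating the experiment, chiefly because whole lenses need about a hundredth of that FGF2. Even 5–25 ng/mL tightens tip packing and further suppresses protrusions, so his tidy-looking controls could be far from normal. He should give both groups 1 ng/mL and drop the inhibitor to 40 µM, since 50 µM itself produces abnormal fibers. As these values are only loosely established, he should first confirm that solvent controls resemble lenses fixed immediately, with smooth hexagonal bases beside the fulcrum and lamellipodia more posteriorly.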